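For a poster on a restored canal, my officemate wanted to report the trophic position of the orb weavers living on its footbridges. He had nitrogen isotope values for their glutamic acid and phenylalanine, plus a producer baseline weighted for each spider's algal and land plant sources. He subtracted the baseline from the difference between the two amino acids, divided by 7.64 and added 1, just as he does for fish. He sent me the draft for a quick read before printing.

His values are probably about 0.75 too low. That calculation expects about 7.6‰ from every link, yet spiders appear to push the two amino acids only about 1.9‰ further apart than they are in their food. Before printing, he should count that link on its own:

Trophic position = 2 + (δ15N of glutamic acid − δ15N of phenylalanine − baseline − 1.89) / 7.64

The divisor remains because the insects below fractionate as usual. Since 1.89 is tentative, especially for orb weavers, he should check that they land roughly one level above local prey.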